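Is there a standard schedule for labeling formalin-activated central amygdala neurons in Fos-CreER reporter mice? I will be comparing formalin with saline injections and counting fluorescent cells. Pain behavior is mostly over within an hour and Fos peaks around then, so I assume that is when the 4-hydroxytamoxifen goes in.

Start at about five hours with an aqueous vehicle, meaning 14:00 for a 9:00 injection. The injection procedure itself activates this region, enough for saline to raise labeling even two hours later. Formalin's effect lasts longer, so waiting improves contrast. The best interval is not firmly established, so try both treatments at two and five hours, include a 4-hydroxytamoxifen-only group, and pick the interval where saline resembles that group while formalin stays high. Go earlier if you specifically need acute responders, accepting more background.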